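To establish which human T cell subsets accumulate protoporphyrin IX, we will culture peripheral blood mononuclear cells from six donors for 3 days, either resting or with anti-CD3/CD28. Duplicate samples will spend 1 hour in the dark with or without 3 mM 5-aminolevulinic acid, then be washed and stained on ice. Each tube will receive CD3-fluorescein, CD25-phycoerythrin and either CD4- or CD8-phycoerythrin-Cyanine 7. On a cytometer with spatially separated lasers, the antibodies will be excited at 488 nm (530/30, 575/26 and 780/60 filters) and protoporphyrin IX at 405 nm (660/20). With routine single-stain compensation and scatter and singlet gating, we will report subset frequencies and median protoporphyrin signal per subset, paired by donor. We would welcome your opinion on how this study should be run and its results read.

Protoporphyrin IX fluoresces broadly, so it could conceivably shift the antibody gates. However, it absorbs far more weakly at 488 nm than at 405 nm, and separated lasers keep its violet-excited emission out of the antibody detectors. Its peaks near 635 and 705 nm miss the 530/30 and 575/26 filters, leaving only a weak tail in 780/60. That tail would have to rival bright CD4 or CD8 staining to misclassify cells, which is very unlikely after one hour of loading.

In the other direction, phycoerythrin is somewhat excited at 405 nm and could add signal at 660/20 in CD25-bright cells. Routine compensation corrects this, and the identically stained samples without aminolevulinic acid reveal any residue, along with the greater autofluorescence of activated cells.

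Activation also enlarges T cells and lowers surface CD3, while residual stimulating antibody can compete with the stain. This matters if gates drawn on resting cells are copied unchanged, but is usually manageable with a scatter gate that includes blasts and a CD3 gate that accepts dim cells.

The study can run as planned, with samples kept cold and dark and acquired promptly in the same order-balanced session. For each donor, subset and culture condition, report frequency and the median protoporphyrin signal minus that of the matched sample without aminolevulinic acid. Activated CD25-positive cells in both the CD4 and CD8 subsets will most likely accumulate more than resting cells. The differences can be read as real accumulation per cell, to which the larger size of blasts contributes.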